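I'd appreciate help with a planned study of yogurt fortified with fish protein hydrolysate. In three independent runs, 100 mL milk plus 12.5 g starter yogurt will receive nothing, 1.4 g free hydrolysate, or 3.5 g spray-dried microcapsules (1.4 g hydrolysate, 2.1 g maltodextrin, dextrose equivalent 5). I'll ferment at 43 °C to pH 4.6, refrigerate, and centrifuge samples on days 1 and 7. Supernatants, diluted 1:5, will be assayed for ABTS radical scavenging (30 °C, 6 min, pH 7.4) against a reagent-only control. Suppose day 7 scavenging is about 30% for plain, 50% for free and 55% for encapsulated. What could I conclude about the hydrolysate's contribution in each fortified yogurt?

I first want to check the maltodextrin, since only the encapsulated yogurt contains it. At dextrose equivalent 5, 2.1 g has the reducing power of roughly 0.1 g of glucose, beside about 5 g of lactose already present. Such sugars barely react with the ABTS radical in six minutes at pH 7.4 and 30 °C, whereas peptide tyrosine, tryptophan and cysteine react readily. I can't see the carrier supplying a meaningful share of a 25-point rise.

Could it make the cultures produce scavengers? Yogurt starters already have excess lactose and generally use long dextrins poorly, and every batch stops at the same pH, so that seems unlikely too. The extra 2% or so of solids may change whey yield, but should change dissolved peptide concentration only slightly.

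I also wonder whether the capsules could carry hydrolysate into the pellet. Maltodextrin dissolves in warm milk, so the peptides should be released long before sampling and be similarly available in both supernatants.

I would conclude that adding hydrolysate accounts for most or all of the increase in both yogurts, about 20 percentage points when free and 25 when encapsulated, including any further peptide breakdown by the cultures. Its soluble ABTS-scavenging activity therefore survives encapsulation and is present after a week. The five-point gap counts as an advantage only if it exceeds your run-to-run variation, and alone it doesn't show protection or sustained release.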